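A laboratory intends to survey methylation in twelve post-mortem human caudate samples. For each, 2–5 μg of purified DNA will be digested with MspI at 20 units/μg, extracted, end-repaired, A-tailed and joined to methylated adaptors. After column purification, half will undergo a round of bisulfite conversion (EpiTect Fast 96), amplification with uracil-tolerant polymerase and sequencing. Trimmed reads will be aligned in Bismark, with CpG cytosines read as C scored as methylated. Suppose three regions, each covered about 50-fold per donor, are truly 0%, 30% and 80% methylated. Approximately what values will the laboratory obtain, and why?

Bisulfite converts unmethylated cytosine to uracil, which is read as T, while methylated cytosine is still read as C. The fraction of reads showing C at a CpG therefore estimates its methylation.

Any unmethylated cytosine that escapes conversion is scored as methylated, so it is worth asking whether one round is enough. Inflating the 30% region by even five points would require about 7% to escape. A commercial kit typically converts roughly 99% or more in one round, and purified, MspI-cut DNA is a good substrate because short fragments denature readily. Nothing here suggests a failure on that scale.

With 1% escaping, the apparent value is the true value plus 1% of the unmethylated fraction. Thus 0% becomes 1%, 30% becomes 30.7% and 80% becomes 80.2%. Occasional conversion of methylated cytosines pushes slightly the other way.

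For the two methylated regions, these shifts are much smaller than sampling variation. At 50-fold coverage, a single CpG in one donor has a standard error of about 6.5 percentage points at 30% and 5.7 points at 80%. Averaging across twelve donors reduces each to below two points.

The laboratory should therefore obtain approximately the true values: about 0–1%, 30% and 80%.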